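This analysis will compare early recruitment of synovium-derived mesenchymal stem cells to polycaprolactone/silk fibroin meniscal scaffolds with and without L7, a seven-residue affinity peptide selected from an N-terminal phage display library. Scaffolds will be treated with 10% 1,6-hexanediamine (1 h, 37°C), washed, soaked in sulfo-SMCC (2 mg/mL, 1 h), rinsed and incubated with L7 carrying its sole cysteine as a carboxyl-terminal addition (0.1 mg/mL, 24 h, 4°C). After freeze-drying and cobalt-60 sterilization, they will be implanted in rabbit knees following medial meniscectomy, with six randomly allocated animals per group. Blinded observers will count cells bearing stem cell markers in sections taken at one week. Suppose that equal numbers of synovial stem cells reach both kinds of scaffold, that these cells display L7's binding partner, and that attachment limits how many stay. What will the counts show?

If the counts misled me despite sound randomization and blinding, I'd look for something that left the implanted peptide inactive, since neither precaution checks that.

My first suspect would be the tether, because a seven-residue peptide has little to spare. But hexanediamine supplies surface amines, sulfo-SMCC converts them to maleimides, and free crosslinker is rinsed away before the peptide arrives. Near neutral pH, maleimides strongly favour thiols, and the only thiol is the added carboxyl-terminal cysteine. L7 was selected with its amino terminus free and its carboxyl end joined to the phage coat protein, so this coupling reproduces the orientation in which it bound. The diamine and crosslinker add some spacing too. Most of the peptide would have to be attached wrongly or buried to abolish capture, and I see no reason for that here.

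Next I'd suspect cobalt-60 sterilization, which comes after coupling and can oxidize residues. It would need to destroy most of the displayed peptide. In a freeze-dried scaffold there is little water to generate diffusing radicals, so at an ordinary sterilizing dose I'd expect only partial loss.

Finally, joint proteins could coat the surface and proteases could trim the peptide. That may weaken the effect over the week, but it would have to happen almost completely before cells arrive to erase it. Cells captured early can then hold on through their own adhesion proteins. Silk fibroin will also retain some cells without L7, so the control won't be empty.

With equal arrival, the binding partner present and attachment limiting retention, I expect more marker-positive cells on the L7 scaffolds at one week. None of these failure routes seems likely to cancel that, although I can't predict the size of the increase. I'd read it as better capture and retention of the stem cells that reach the scaffold.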